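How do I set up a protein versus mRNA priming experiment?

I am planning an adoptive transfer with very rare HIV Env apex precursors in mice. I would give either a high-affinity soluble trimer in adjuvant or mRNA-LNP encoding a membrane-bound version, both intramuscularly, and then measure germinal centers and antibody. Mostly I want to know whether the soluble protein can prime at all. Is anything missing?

You need an intraperitoneal protein group with a spleen readout. ApexGT5 in Sigma adjuvant barely primes intramuscularly when PCT64 precursors number about ten per million B cells, yet an identical dose primes intraperitoneally. The mRNA does fine in muscle, so matching sites can wrongly write off the protein. Other trimers and adjuvants may behave differently, which is why you should test yours both ways.

The working ApexGT5 recipe is 10 μg in 100 μL of PBS, mixed 1:1 with Sigma adjuvant for at least 25 minutes, with all 200 μL given intraperitoneally. Use the same batch and dose for your intramuscular control, and include adjuvant alone by each route. Near day 13, measure transferred germinal center cells in spleen and draining nodes, plus epitope-specific serum IgG.

Two negatives leave the question open, so check protein and transfer and retry at about 100 precursors per million. If muscle works well, keep your matched design. If only intraperitoneal dosing works, report that restriction and use that route.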